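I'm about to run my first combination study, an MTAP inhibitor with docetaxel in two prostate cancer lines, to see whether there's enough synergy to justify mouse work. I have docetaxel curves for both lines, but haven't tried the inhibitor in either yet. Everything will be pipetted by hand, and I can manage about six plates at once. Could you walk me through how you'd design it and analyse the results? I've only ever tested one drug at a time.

Test the inhibitor alone first, for at least 12 days, because its curve determines your combination doses and timing. Prostate lines can look resistant at six days, even when a positive control works, yet respond to nanomolar doses by day 12, possibly because they initially compensate by making more MTAP.

Confirm MTAP protein in both lines, since deleted cells lack the target. Try nine threefold dilutions from 10 µM with 0, 10 and 20 µM methylthioadenosine (MTA), MTAP's substrate, as activity in culture depends strongly on it. Refresh medium, inhibitor and MTA every 48 hours. Count and replate every four days to keep controls subconfluent, correcting for discarded cells and normalising to MTA alone. Extend if the IC50 is still falling.

Then run a 6 by 6 matrix in 96-well plates, with zero and five doses of each drug. If the response is slow, pretreat flasks at each inhibitor dose, including zero, and seed equal numbers so docetaxel covers the final days of the course. Use twofold steps around each IC50, measured on this schedule. If the inhibitor does little alone throughout, use 1 nM to 10 µM in tenfold steps. Three replicate plates per line fills your six, with spare inner wells for vehicle, MTA-free controls and blanks. Fill the edges with PBS.

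Prepare each drug at four times final concentration, and multichannel 50 µL of each onto 100 µL of cells, keeping DMSO and MTA constant. Read with CellTiter-Glo, and run three independent experiments.

Subtract blanks, normalise to vehicle with MTA and analyse in SynergyFinder using Bliss, under which two drugs each leaving 50% viability should together leave 25%. Scores above 10 across neighbouring doses are encouraging. For an inactive inhibitor, also report the shift in docetaxel IC50.

I'd move to mice only with reproducible synergy and substantial inhibition at achievable exposures, confirmed by colony formation.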